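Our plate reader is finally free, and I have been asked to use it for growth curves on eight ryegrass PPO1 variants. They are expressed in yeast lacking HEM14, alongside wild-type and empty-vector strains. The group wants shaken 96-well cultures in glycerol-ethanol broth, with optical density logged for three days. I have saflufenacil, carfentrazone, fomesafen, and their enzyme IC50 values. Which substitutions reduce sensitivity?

What matters most is finding, for each compound, a pH and dose that stop wild type. These are still intact cells, so one broth with doses around the IC50 could give me identical healthy curves everywhere. Agar can require 200–600 times the enzyme value, and I should be ready for a large gap in liquid too.

Uptake of a weak acid probably follows its uncharged fraction, 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, saflufenacil is about 96% uncharged at pH 3 and 20% at pH 5, so a middle value costs me roughly fivefold. Carfentrazone loses activity at pH 3, which that equation doesn't explain. I have to try each one.

1. I'll prepare broth at pH 3 and pH 6, adjusting it once sterilized and cool, and check spare cultures for drift.
2. I'll make 100 mM stocks in DMSO. Saflufenacil starts at 500 µM at pH 3, or 5 µL per mL, and carfentrazone at 100 µM at pH 6, or 1 µL per mL. I'll record whether we have the ester or acid and look for precipitate, which would distort optical density.
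3. Herbicide-free wells will match each pH and DMSO level, initially 0.5% and 0.1%. All complemented strains must grow there, and the empty vector must not.
4. I'll run wild type through twofold dilutions of each compound in both broths, choosing conditions that almost flatten its curve.
5. Only then will I compare variants with wild type, using four independent cultures each, normalized to their own controls.

Fomesafen may leave the curves untouched in both broths despite strongly inhibiting the enzyme. Growth would then say nothing about resistance, and I'd need enzyme or plant assays.

My starting numbers rest on limited, qualitative agar work, so step 4 is my check that they transfer. I won't use the final doses to rank herbicides or predict field resistance.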